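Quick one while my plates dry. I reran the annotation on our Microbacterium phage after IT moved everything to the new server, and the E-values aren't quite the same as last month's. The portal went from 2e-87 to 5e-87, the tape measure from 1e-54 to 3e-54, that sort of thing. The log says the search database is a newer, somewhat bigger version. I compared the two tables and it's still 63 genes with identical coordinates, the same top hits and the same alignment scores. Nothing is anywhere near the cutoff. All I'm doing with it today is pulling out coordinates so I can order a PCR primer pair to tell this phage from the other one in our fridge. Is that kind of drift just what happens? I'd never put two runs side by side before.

Yes, that's normal. An E-value estimates how many matches that good you'd get by chance, so a bigger database gives a larger value for the same alignment score. Your genes, coordinates and hits are unchanged, so use either table.

For the primers, pick a region the other phage lacks and check both against its genome and the host's. About 20 bases each, melting temperatures near 60 °C and a 300 to 600 bp product will do nicely. Run the other phage and a water blank alongside the first time.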